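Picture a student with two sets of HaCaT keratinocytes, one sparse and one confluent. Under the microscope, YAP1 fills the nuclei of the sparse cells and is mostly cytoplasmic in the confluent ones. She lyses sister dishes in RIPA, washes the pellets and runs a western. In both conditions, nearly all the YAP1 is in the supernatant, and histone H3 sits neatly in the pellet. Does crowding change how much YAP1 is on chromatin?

Answer no, and you may be mistaking what the buffer did for what the cells did. YAP1 holds on to DNA through other proteins, so it can wash away while histones stay put. Ordinary fractionation is fine for following nuclear entry and exit, provided imaging agrees. Her imaging disagrees.

She should fasten the complexes together before breaking the cells. She rinses off the medium and gives them 1 mM DSP, a cleavable crosslinker, in PBS for thirty minutes at room temperature. She quenches with Tris, rinses, and lyses in detergent buffer containing 6 M guanidine, with no reducing agent. Most background protein dissolves, actin included, while linked YAP1 stays with chromatin. She spins at 15,000 × g for ten minutes and rinses the pellet five times with PBS. Then she sonicates it in LDS buffer with DTT, heats at 70°C for ten minutes, and blots equal cell equivalents.

Now, some labs see little washout, and nobody knows why. So when you try this, include a dish without DSP and compare your trend with staining.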